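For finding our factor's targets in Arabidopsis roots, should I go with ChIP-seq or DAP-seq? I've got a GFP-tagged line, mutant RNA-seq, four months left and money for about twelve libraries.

I'd go with ChIP-seq. You already have the tagged line, and it shows binding in roots, whereas DAP-seq uses naked DNA and misses the effects of chromatin and partner proteins.

1. Confirm that the fusion is nuclear and, ideally, rescues the mutant.
2. Grow seedlings on mesh, matching your RNA-seq conditions, and harvest 1 to 2 g of roots per replicate. Sow extra plates now, since tissue is usually the bottleneck.
3. Vacuum fix in 1% formaldehyde for 10 to 15 minutes, isolate nuclei, shear to 200 to 500 bp and pull down with ChIP-grade anti-GFP.
4. Pilot by qPCR at a few likely targets and two negative regions, aiming for at least fivefold enrichment.
5. Sequence three biological replicate IPs, their inputs and three control IPs from nuclear GFP or wild-type plants, at about 20 million read pairs each. That leaves three libraries spare.
6. Intersect reproducible peaks with your mutant RNA-seq to get likely direct targets. Keep responsive genes with a promoter motif but no peak as unconfirmed candidates, since ChIP can miss occupied sites.

Give the pilot six weeks. If enrichment stays poor even with DSG added before formaldehyde, switch to DAP-seq, using two replicates on root genomic DNA and a tag-only control. It is also the better first choice if the fusion fails to rescue or is confined to very few cells, provided your factor binds DNA without a partner.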